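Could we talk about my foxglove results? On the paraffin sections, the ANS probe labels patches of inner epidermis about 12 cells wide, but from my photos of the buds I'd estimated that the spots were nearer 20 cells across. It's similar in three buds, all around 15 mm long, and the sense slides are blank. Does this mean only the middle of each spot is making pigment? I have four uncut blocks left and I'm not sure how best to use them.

Not necessarily. The two measurements probably aren't equivalent, and I'd consider these explanations in order:

- Sections usually miss a spot's centre. Random cuts through a round spot 20 cells wide average about 16 cells.
- The photo estimate may be high. Dividing fresh spot width by the width of shrunken, embedded cells inflates the count, as does comparing older buds.
- ANS may be weaker or already off at the edges. Pigment outlasts the transcript, so those cells could still have made their own.

I'd cut one block serially at 8 to 10 µm and check the sections under brightfield before dewaxing. Anthocyanin can survive until then in snapdragon, and may in foxglove. If the spots show, photograph them now, so you can later align the images by cell outlines and compare pigment and signal in the same cells.

Hybridize every section through several whole spots, taking each spot's maximum width. Meanwhile, count pigmented cells directly in a peel from a fresh 15 mm bud, if you have one, since embedded pigment may have faded or spread. If the numbers agree, you're done.

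If the gap remains, cut the second block parallel to the epidermis to see spots face on, and develop some slides longer, with matched sense controls. Widening patches would indicate weak expression at the edges.

Keep the last two for replication. If patches still peak at 12 cells against a true 20, a central expression zone becomes credible, and younger buds would show whether it starts wider.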